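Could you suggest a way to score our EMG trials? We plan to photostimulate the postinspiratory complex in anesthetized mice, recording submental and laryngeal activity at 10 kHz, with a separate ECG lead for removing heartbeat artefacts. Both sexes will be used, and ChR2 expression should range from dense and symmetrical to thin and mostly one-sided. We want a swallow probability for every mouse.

Cardiac contamination is the familiar scoring hazard, and your ECG lead takes care of it. Think instead about how much of the circuit each animal lets you recruit. When a sequence generator receives only some of its input, it may pass activity to the muscles without organizing it. Your thinly labelled mice could be in that position, so a simple two-channel threshold would credit them with swallows they never made.

The provisional expectation at this site is that sparse, uneven expression can fire both muscle groups backwards, larynx first, in bursts bounded by the pulse. Deliver five pulse lengths from 40 to 200 ms, 25 times each, and calculate laryngeal minus submental peak time.

Then use four labels. A swallow has a positive lag, outlasts short pulses and does not lengthen with longer ones. An atypical mixed response has two clear bursts, a negative lag and a duration that grows with the pulse. Laryngeal activation also follows the pulse but is mainly on that channel. The last label is no response. Flag ambiguous trials, and confirm that your timing rule recognizes each mouse's water-evoked swallows.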